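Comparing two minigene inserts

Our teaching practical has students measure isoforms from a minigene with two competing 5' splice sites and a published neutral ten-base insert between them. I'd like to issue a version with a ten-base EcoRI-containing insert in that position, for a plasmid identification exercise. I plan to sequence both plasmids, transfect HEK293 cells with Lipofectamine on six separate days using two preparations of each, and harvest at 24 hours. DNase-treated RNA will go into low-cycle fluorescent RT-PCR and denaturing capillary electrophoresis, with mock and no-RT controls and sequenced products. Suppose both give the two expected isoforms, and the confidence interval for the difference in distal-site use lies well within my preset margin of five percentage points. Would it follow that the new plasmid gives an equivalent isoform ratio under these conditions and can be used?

An EcoRI site is intended here as an identification tag, but once transcribed it becomes RNA that splicing factors can read. The new bases, including their junctions with the flanking sequence, could create an enhancer or silencer, or alter local folding. GAATTC begins with a purine-rich stretch, so neutrality cannot simply be assumed. However, the experiment measures the outcome directly. Any such effect large enough to matter should shift distal-site use, and a new splice site should produce an unexpected product.

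Because the insert lies between the competing sites, it is retained only in the longer, proximal-site isoform. It could therefore change that RNA's stability, for example by introducing a stop codon. A change in decay might even offset a change in splicing. That coincidence is unlikely, and it would matter only for a claim about mechanism, whereas the practical needs the same measured ratio at 24 hours.

The assay itself could conceivably conceal a difference. PCR tends to favor the shorter product, but both inserts are ten bases long, so that bias should be shared, and low cycle numbers limit plateau effects. Denaturing electrophoresis removes heteroduplexes, while sequencing confirms the identity of the peaks. Residual plasmid is addressed by DNase and the no-RT controls. Both isoforms are present, so the comparison is not simply between two constructs locked onto one site.

Lipofectamine stress and plasmid impurities could also influence splicing, but the reagent is common to both constructs, and two preparations tested across six days make a lucky match unlikely. Finally, a confidence interval well inside a preset margin is positive evidence of equivalence, which a merely nonsignificant difference would not be.

The comparison should go ahead as planned. With the stated result, it would follow with high confidence that the new plasmid gives an equivalent isoform ratio, within five percentage points, under these conditions. The risk of a meaningful hidden difference is low, and the plasmid can be used in the practical.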